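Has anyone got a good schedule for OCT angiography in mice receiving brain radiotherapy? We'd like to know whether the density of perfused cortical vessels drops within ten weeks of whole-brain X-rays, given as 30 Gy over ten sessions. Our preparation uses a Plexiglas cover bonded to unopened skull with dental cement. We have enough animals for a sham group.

Most people would implant, scan, irradiate and rescan, trusting shams to cover any drift. But X-ray treatment can worsen the view through a window like yours, going by informal experience rather than controlled testing. Small vessels disappear from an angiogram when image quality falls, so you could count optical loss as vessel loss. Your shams would reveal only ordinary clouding.

Randomize age-matched animals, complete radiation or sham treatment, and then fit the windows. Scan at matching window ages and check that optical quality is comparable.

To follow individual vessels from before treatment, run a small pilot first. Give implanted mice either the full course or sham sessions with equal anesthesia. Track clarity, reflectance and surface vessel sharpness at unchanged settings for ten weeks, and implant first only if both sets hold up.

Why would X-rays harm the view? Nobody knows yet. They may alter the plastic or cement, or perhaps the bone or tissue underneath, in which case later surgery might not fully help.

Since you only need average density, implant after irradiation, use separate controls, and keep checking the optics.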